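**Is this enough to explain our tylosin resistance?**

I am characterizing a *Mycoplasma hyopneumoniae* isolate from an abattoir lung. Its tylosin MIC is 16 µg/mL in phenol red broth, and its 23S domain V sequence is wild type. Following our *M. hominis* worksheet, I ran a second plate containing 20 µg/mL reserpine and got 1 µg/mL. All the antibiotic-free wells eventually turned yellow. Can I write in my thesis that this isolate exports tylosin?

**Best answer**

The word "eventually" stands out, given that your dose came from another species. At 20 µg/mL, reserpine itself holds back *M. hyopneumoniae*. Your endpoint is acid production, so an unknown share of that sixteenfold drop could be poor growth.

Redo the plate at 5 µg/mL. This can leave growth intact while revealing shifts as large as several hundredfold. Simply halving to 10 is not a safe assumption.

Tolerance in field isolates is poorly documented, so run antibiotic-free cultures alongside, at roughly 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL and matched solvent. The highest acceptable dose is the highest that yellows when the zero does. Any delay fails, and if 5 fails, titrate downward. Back this up by plating your isolate and a susceptible strain on drug-free agar daily for four days, looking for overlapping curves.

If the MIC still reproducibly falls at least fourfold, with reserpine-only and solvent-only wells turning together, write "consistent with efflux." You cannot name a pump, because reserpine acts on several families. If the shift disappears, efflux remains possible, since blockade may be incomplete.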